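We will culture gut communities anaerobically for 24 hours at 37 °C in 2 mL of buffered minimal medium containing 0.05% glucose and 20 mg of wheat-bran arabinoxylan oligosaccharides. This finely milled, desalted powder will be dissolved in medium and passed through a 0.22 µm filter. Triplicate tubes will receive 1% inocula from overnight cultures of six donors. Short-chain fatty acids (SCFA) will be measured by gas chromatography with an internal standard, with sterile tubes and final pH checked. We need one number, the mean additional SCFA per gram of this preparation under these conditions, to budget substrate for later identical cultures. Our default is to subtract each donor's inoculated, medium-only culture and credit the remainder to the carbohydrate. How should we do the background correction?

The proposed subtraction works if the paired cultures differ only by the preparation, if the weighed dose reaches the tubes, and if the difference is the quantity needed for budgeting.

Pairing by donor accounts for the glucose, the medium and acids carried over in the inoculum. The less secure assumption is that this background stays the same once the community has abundant substrate. However, each tube contains only 1 mg of glucose, worth roughly 10 µmol of SCFA, whereas 20 mg of oligosaccharides could yield around 100 µmol or more. Any shift should be small, and it is in any case part of the effect of adding the preparation.

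Filtration would matter for milled bran, but these are oligosaccharides dissolved at 1%, which should pass through. Any small insoluble residue would also be removed from the later cultures, so dividing by the weighed mass remains correct.

The word carbohydrate is taken more on trust, since the powder may contain protein or ester-bound acetate that contributes to the measured acids. Desalting should have removed most free acids, and the sterile tubes provide a check. More decisively, the requested yield is per gram of preparation, so contributions from its other components belong in the number.

Acid production of 50 mM or more could strain the buffer and limit fermentation. That would undermine a claim about maximum yield or other doses, but the later cultures are identical and final pH is already being recorded.

None of these concerns calls for a different blank. Subtract each donor's mean inoculated, medium-only value from that donor's supplemented mean, convert to the amount per tube, and divide by 0.020 g. Average the six donor values and report the result as additional SCFA per gram of preparation, as planned.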